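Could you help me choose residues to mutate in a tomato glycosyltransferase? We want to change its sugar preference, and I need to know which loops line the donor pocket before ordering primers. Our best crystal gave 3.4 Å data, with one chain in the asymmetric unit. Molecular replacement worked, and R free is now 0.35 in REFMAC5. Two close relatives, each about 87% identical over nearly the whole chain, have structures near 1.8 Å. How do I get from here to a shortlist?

Your shortlist depends on those loops being placed correctly, so finish refinement first.

Set MAKE HYDROGEN NO throughout. Riding hydrogens look free because they add no parameters, but in REFMAC5 at worse than 3 Å they usually raise R free by about half a percentage point. The reason is unknown and versions may differ, so compare paired runs if you want them for clashes. Keep automatic X-ray weighting, since a small fixed weight usually does worse.

Generate ProSMART restraints from each relative and from both together. For each set, run 40 cycles without jelly-body restraints, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Refine each output for 20 cycles with the external restraints removed and jelly-body sigma at 0.01. This second run lets your enzyme relax away from its relatives and into your data.

Choose a model on both R free and MolProbity percentile, then rebuild the pocket against difference maps. Shortlist residues on loops with convincing density, treating side-chain contacts as tentative.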